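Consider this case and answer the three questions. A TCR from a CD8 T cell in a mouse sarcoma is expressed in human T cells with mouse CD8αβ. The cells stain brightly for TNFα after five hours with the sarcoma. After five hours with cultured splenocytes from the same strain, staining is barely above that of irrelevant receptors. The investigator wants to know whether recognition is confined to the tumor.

Degranulation generally needs less stimulation than cytokine production, so weak recognition can leave TNFα near background.

1. Is this receptor cleared? No. Splenocytes may present its antigen too sparsely to induce clear TNFα.
2. What should be measured? Measure CD107a alongside TNFα. Add its antibody at mixing, add brefeldin A and monensin at one hour, and harvest at five.
3. What decides the call? Either marker reproducibly exceeding its background on splenocytes by three negative-control standard deviations indicates self-reactivity. Provisional clearance requires two negative markers and working controls.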